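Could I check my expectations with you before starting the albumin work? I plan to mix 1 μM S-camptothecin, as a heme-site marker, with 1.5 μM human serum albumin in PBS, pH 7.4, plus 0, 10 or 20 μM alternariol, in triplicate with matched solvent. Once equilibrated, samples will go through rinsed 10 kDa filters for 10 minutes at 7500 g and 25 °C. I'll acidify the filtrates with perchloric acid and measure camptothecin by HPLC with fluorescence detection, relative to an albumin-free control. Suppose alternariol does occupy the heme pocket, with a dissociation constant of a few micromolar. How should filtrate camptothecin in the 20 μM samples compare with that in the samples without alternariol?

I first want to know whether enough camptothecin is bound for its release to show. At pH 7.4 the lactone opens over tens of minutes to the carboxylate, which albumin binds much more tightly. Taking a rough effective dissociation constant of 1 μM, I get about 0.5 μM bound and 0.5 μM free with 1.5 μM albumin. That leaves plenty of room for an increase.

Could alternariol be too weak or too scarce to compete? Albumin can remove only a few micromolar of the 20 μM, even with a second binding site. With a dissociation constant of 3 μM, the remainder weakens camptothecin's apparent affinity about sevenfold, raising free marker to roughly 0.85 μM. If camptothecin binds ten times more tightly than I assumed, free marker goes from roughly 0.13 to 0.4 μM. A false negative would need the marker to be barely bound or extraordinarily tightly bound, and neither is likely.

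I also wonder whether ring opening or filtration could distort the comparison. Equilibrating for a couple of hours lets the two forms settle, and acidification returns filtrate camptothecin to the lactone for measurement, while HPLC separates it from alternariol. Spinning concentrates albumin and its complexes together while free ligand passes through, so the free concentration stays approximately constant. The albumin-free control accounts for ordinary membrane losses. None of these effects should rival the displacement.

I therefore expect clearly more camptothecin in the filtrate with 20 μM alternariol, roughly one and a half to three times the level without it. On my central estimate, it would rise from about 50% to about 85% of the albumin-free control, with the 10 μM samples in between at around 75%. The assay as planned should detect a competitor of that strength.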